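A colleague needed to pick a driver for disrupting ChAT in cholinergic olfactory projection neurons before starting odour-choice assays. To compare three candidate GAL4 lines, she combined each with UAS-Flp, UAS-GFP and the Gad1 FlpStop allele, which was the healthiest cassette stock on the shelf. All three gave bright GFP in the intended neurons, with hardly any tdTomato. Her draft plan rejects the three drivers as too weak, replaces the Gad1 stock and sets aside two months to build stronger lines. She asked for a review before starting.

The rebuilding should wait, because this test cannot rank the drivers. The cassette's tdTomato has its own UAS, but it lies inside Gad1, a marker of GABAergic neurons. In cholinergic cells, such an insertion can stay entirely dark with ample GAL4 and Flp. A strong driver and a weak one would then look alike. The proposed explanation is that the reporter is silenced along with its host gene. That rests on limited evidence, and a local failure to invert has not been excluded.

I recommend the following steps.

1. Check which host genes these neurons express, using transcript data or staining. Keep transmitter markers separate from receptors, because a cholinergic cell may lack Gad1 yet express Rdl.
2. Make a prediction for each allele in these cells. Gad1 should label few or none. ChAT, with an adequate driver, should label roughly 70–95%.
3. Repeat the three driver crosses with the ChAT allele, keeping UAS-Flp and the independent UAS-GFP. This matters most, since it measures the pairing that the odour assays will use. If an allele is already known to label these neurons, include it as a positive control.
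4. For each brain, divide double-positive cells by GFP-positive cells. Treat the fraction as a lower bound on inversion, and choose the driver on that figure and its specificity.
5. At the same time, cross the Gad1 allele to nSyb-GAL4 with UAS-Flp. A sound stock should label many neurons in a reproducible pattern, without labelling the whole brain.
6. Read the controls together. If both give red cells, keep the stock and record the original darkness as a valid result for Gad1 in these neurons. If Gad1 is dark with the broad driver too, examine the stock and cross. If the allele expected to work fails, examine the driver, Flp and staining.

Should she need to know whether the dark cells inverted, she can sort them by GFP and run orientation-specific PCR. New drivers are justified only if the existing ones perform poorly with a suitable allele.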